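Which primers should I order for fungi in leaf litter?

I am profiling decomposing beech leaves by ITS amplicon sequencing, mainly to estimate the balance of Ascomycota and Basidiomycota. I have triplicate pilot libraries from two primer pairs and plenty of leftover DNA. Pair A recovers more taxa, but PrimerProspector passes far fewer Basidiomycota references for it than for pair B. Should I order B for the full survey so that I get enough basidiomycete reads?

Hold off on the order, because A might already be giving you too many basidiomycetes. The software tells you how many references clear a threshold. Your reads reflect how well the fungi in your litter amplify relative to each other. Anything that beats the sample average gains share, even with mismatches, especially plausible when annealing is forgiving.

Use the leftover DNA for Basidiomycota, Ascomycota and total fungal qPCR, checking standard curves, efficiencies and melting curves. For each phylum and pair, calculate:

Ratio = read fraction / (phylum copies / total fungal copies).

A value of 2 suggests a twofold excess, and 0.5 suggests a twofold shortfall. Look for both, using your triplicates to judge noise, since an excess of one phylum pushes the other down.

Then rescore the primers by simply counting mismatches. That may agree with sequencing better than the weighted score, though the evidence is limited and bacterial, so check it against your pilot.

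Buy the pair with the best mix of qPCR agreement, richness at equal depth and repeatability. Phylum assays are imperfect too, so settle any important discrepancy with a mock community.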